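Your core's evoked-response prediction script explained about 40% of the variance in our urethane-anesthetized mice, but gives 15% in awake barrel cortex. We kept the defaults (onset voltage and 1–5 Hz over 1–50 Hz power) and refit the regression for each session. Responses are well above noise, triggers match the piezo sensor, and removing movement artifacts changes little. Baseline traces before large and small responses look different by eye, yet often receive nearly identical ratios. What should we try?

My best bet is that the 1–5 Hz numerator is discarding the state information you can see. Under urethane, large slow oscillations dominate, so that band describes state well. Awake, quiet rest and whisking differ up to about 20 Hz, so they can give similar ratios.

Keep the 1–50 Hz denominator and tune the numerator per session, trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Choose by five-fold cross-validation within the training trials, or start with roughly 1–27 Hz if you can't tune. The best band varies, so check it against the default on held-out trials and report it with your score. Do this before adding channels, which are unlikely to help if yours is near layer 4.

Ratios also hide absolute power, so you can try log power at 1–5, 5–12, 12–30, 30–50 and 50–100 Hz, omitting mains frequencies. Use ridge regression, since these are correlated.

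Next likeliest is timing. Power ignores whether the voltage is rising or falling, and awake state can change within a long window. Add the slope over the last 20 to 50 ms and its interaction with low-frequency power, and compare windows of 250, 500 and 1,000 ms, retuning the numerator and dropping bands too slow for the window. Keep filtering causal so the response cannot leak backward.

Third is behavior. Whisking reduces responses to passive deflection, and removing movement artifacts doesn't account for that. Add whisker motion and pupil size if you have video, plus trial number for drift.

The quickest way to separate these is to take trials with similar ratios and onset voltages, and compare the largest and smallest responders. Different prestimulus spectra point to the bands, different average waveforms point to timing, and different whisking points to behavior. Do this on a couple of sessions, then test each addition on the others, using the same contiguous held-out blocks for every model and tuning the ridge penalty within the training data.

If those fail, use about ten principal components of the last 200 ms of baseline, or add prestimulus multiunit activity if you recorded it. Should nothing beat 15%, that may be a fair figure, since awake cortex has less of the large, predictable up and down alternation. Run both datasets at stimulus-free times too, because some of that 40% may be the slow wave predicting its own continuation.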